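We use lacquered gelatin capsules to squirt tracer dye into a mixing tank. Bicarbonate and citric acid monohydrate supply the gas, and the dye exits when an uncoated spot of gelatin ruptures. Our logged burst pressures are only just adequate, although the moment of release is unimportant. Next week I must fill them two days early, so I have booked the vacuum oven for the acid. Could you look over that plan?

That uncoated spot sits in water, probably weakening, for as long as pressure is building. Drying the acid removes water that speeds gas production, so the spot would fail later, at perhaps under half your present pressure. You have no such margin.

Cancel the oven and keep the monohydrate. Mix, fill, seal and foil-pack at 15–19% relative humidity, then hold the heat-sealed pouches at room temperature without desiccant. Expect a later squirt of similar strength. This is unproven for dye capsules, so measure five stored ones against five new ones.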